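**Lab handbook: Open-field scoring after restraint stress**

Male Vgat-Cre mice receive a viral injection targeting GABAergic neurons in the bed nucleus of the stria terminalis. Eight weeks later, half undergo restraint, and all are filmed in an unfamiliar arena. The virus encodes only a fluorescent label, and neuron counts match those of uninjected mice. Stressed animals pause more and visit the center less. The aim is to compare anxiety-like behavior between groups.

1. Check what the virus did. Chronic destruction of these neurons can cause seizures that mimic freezing, which calls for video-EEG during testing. Here the neurons are labeled and intact, so ordinary video scoring is appropriate.
2. Measure center time, immobility and distance blind to group, using identical settings to prevent scoring bias.
3. Compare groups with each mouse as one observation, because its individual pauses are not independent.
4. Report center avoidance as anxiety-like behavior, giving distance alongside it because general activity affects center visits.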